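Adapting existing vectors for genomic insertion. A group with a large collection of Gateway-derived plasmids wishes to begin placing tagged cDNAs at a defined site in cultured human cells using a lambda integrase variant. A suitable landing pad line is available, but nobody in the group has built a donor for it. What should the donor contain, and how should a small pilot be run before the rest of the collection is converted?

Build one Gateway destination donor, so that each entry clone needs only an LR reaction. It should carry a single integration site matching the pad (attB for an attP pad), a selection marker, and a promoter, tag, attR1/attR2 ccdB cassette and polyadenylation signal. If the pad supplies a promoter, place a promoterless marker directly behind the integration site. Propagate the empty donor in a ccdB-resistant strain.

Gateway sites are themselves modified lambda att sites. Their altered cores should disfavour recombination with a wild-type pad, but confirm the pad's sequence and check in the pilot that the residual attB1 and attB2 remain intact. Check reading frames too, and stop codons for C-terminal tags.

Pilot a fluorescent protein, a short cDNA of known localisation and a long cDNA. In six-well plates, start with 1 µg each of donor and integrase plasmid, including no-integrase and untransfected controls. Select after 48 to 72 hours and examine about ten clones per construct for both junction sequences, insert length, copy number and protein size.

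Convert the collection once all three reliably give correct clones. If nearly all are correct, pools may suffice. Should the Gateway sites rearrange, transfer the cDNAs by Gibson assembly instead. This design integrates the backbone, so consider minicircles if expression fades.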